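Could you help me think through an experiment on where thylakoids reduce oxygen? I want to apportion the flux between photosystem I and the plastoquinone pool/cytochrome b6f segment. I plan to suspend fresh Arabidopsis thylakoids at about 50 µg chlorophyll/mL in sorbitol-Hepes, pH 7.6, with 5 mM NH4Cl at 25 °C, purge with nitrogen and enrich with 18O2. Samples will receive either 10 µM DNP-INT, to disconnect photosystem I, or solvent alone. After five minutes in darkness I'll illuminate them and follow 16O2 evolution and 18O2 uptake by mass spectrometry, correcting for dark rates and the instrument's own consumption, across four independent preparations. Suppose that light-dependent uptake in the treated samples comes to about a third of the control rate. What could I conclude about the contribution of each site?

The tempting arithmetic assigns a third of the flux to the plastoquinone/b6f segment and two thirds to photosystem I. The isotopes separate oxygen uptake from evolution well, but they don't identify where uptake happens, so I would be resting the whole assignment on the inhibitor.

How complete would the block have to be? Without an added acceptor, oxygen reduction is slow, roughly a tenth or less of the electron transport capacity of uncoupled thylakoids. A third of that rate is only a few percent of capacity. DNP-INT could therefore inhibit b6f by around 95% and still pass enough electrons for photosystem I to account for all the remaining uptake. It competes with plastoquinol at the oxidation site, and illumination will leave the pool strongly reduced behind the block. I think a leak of that size is likely at 10 µM. Matching 16O2 evolution would not expose it, because the electrons come from water by either route.

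Even with a perfect block, I would have changed what I wanted to measure. The inhibitor alters semiquinone formation at b6f and removes superoxide from photosystem I that could react with the pool. The segment's rate in treated samples need not equal its rate in controls.

I could conclude only that about a third of the uptake survives this DNP-INT treatment. Much or all of it may still occur at photosystem I, so I would not report a one-third to two-thirds split. I would test the block under the same conditions by following P700 re-reduction and checking whether methyl viologen stimulates the residual flux, which would reveal electrons reaching photosystem I, although no stimulation would not exclude a rate-limiting leak. I would also titrate DNP-INT against diuron and dibromothymoquinone references, allowing for the latter's own redox activity, and seek confirmation in preparations lacking plastocyanin or functional photosystem I.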